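An evolutionary biologist would naturally assume that populations sharing a smaller fraction of their mutated genes have adapted less alike. But passing mutations, unique to one population, lower that fraction even when the lasting changes are just as similar.

Brain imagers can be misled too. Smoothing that respects anatomy averages fewer image elements than its conventional rival, and may win a contest that penalises blur for that reason alone. Both scores carry a hidden contribution.

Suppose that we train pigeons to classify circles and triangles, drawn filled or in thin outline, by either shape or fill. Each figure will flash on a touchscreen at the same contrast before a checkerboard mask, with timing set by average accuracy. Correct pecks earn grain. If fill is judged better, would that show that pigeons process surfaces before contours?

Whenever an incidental difference follows one task's categories, it can boost that task and be misread as talent. Like passing mutations or lighter smoothing, visibility could tilt this contest. Outlines may vanish more often, so pecking "outline" after seeing nothing would pay. No such rule helps with shape. Whether pigeons learn it is uncertain, but surfaces could receive false credit.

The same figures behind the same mask need not make a fair comparison. First train a present/absent response, with half the trials blank. Measure each bird's detection of each figure at intermediate delays, allowing for false alarms. Adjust contrast or line width until detection is similar, then use those figures for both judgements.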